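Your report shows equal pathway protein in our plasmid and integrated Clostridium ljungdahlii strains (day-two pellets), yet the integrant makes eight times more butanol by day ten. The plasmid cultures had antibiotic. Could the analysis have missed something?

Yes. Day two was probably too early. By stationary phase, pathway protein from a plasmid can fall despite antibiotic, while an integrant's holds or rises. That may explain only part of your gap. There are three causes to check:

- The plasmid was lost later. Antibiotic does not guarantee retention over ten days, because macrolides lose activity in acidic broth and resistant cells can inactivate thiamphenicol. Bulk measurements can also hide nonproducers. Redosing, pH control or a more stable replicon can help.
- The pathway was deleted or mutated while the marker survived. Fresh, verified transformants and a shorter seed train reduce this risk.
- The antibiotic or plasmid burden altered metabolism. Alcohol production often comes late and depends on reducing power, so equal enzyme need not mean equal flux.

I would repeat the comparison in triplicate with matched pH regime and ample gas. Sample on day two, as each strain enters stationary phase, and on day ten for pathway protein, OD, pH, acids and alcohols. For each operon, divide early stationary abundance by day-two abundance. A ratio clearly below one indicates fading expression.

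Compare counts on selective and plain agar, and run qPCR for the marker and a pathway gene against a chromosomal gene. Losing both indicates plasmid loss, while losing only the pathway gene indicates deletion. If both persist, sequence the plasmid. Include the integrant carrying an empty vector with antibiotic to test the metabolic explanation.

If you have later pellets frozen, test those first. For production, I would go forward with the integrant.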